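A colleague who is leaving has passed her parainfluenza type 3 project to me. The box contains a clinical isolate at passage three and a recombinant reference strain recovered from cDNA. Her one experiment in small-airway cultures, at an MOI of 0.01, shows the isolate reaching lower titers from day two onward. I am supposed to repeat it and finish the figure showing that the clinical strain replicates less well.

An exact repeat could simply reproduce a flaw in her stock. Defective genomes picked up during passage can hold a virus back even at 0.01, and diluting the inoculum weakens their influence. My figure therefore needs both viruses side by side at 0.001, 0.01 and 0.1, in triplicate, with 0.001 chosen as the lead panel. Her conclusion gains support if the gap persists throughout. If it closes at 0.001, the preparation was probably at fault. That cutoff is not well established, so I would also try a fresh, independent stock at both ends of the range.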